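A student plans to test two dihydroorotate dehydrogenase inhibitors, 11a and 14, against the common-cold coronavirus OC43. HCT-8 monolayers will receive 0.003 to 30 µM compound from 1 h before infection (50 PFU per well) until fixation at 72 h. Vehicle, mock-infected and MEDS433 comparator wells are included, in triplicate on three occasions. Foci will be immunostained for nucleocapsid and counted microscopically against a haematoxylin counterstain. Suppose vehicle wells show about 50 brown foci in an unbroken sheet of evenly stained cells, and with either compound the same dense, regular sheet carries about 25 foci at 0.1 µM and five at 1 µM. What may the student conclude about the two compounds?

My first question is whether the foci could be disappearing because the cells are dying, since these compounds block pyrimidine synthesis that the host also needs. To remove half to nine tenths of the foci that way, I would expect substantial damage after 72 hours, with gaps, rounded cells or shrunken nuclei. The counterstain instead shows the same dense, regular sheet in the very wells being counted, so cell killing is not a credible explanation at 0.1 or 1 µM. Slower proliferation could go unnoticed in a confluent monolayer, but it would leave plenty of cells available for infection.

I also wonder whether the effect runs through dihydroorotate dehydrogenase. That is the likeliest mechanism, although focus counts alone cannot establish it. Reversal by added uridine or orotate would support that further claim.

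I think the student can conclude that both compounds inhibit OC43 focus formation in HCT-8 cells in a dose-dependent way and with similar potency, with an EC50 of roughly 0.1 µM and about 90% inhibition at 1 µM, without visible toxicity at those concentrations. A numerical selectivity index would need a separate viability curve, but the antiviral reading stands.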